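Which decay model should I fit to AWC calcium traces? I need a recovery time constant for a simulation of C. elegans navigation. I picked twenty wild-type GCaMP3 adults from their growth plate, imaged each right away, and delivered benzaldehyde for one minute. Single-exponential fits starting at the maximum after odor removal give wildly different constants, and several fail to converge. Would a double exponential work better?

First establish that there is a response to fit. In wild-type adults taken straight off food, the AWC rise after a one-minute pulse can be absent altogether. A fit starting at the maximum then describes a noise excursion, and a second exponential only fits that noise more closely.

Calculate (F − F₀)/F₀ from a fixed baseline and average the traces aligned to odor removal. Aligning to their maxima would manufacture a peak. I would expect your mean to be roughly flat, with individual peaks resembling those from buffer-only switches.

To get usable transients, hold worms on food-free agar first. Not every lab finds the same dependence, and the necessary wait is unsettled, so test 0, 15, 30, 60 and 120 minutes with at least ten new animals each. Keep the shortest reliable wait constant, including loading time. Record without odor as well, since prolonged starvation can add spontaneous transients that distort a decay.

Then retry the single exponential, and label the constant in your simulation as applying to food-deprived animals.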